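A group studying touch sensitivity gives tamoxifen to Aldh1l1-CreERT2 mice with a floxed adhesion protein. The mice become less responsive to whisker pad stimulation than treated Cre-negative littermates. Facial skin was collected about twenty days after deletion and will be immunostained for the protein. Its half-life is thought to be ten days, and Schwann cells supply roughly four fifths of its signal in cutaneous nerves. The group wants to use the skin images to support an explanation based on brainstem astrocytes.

Question 1. Can the group assume that the skin nerves retain the protein?

No. Despite its reputation as an astrocyte tool, this driver can reduce a floxed protein in tongue nerves, and Aldh1l1 is found in S100-positive Schwann cells of tumor-bearing tongue. That evidence covers a single protein and does not establish equal activity in skin, but it makes these nerves unsafe as an unrecombined reference. The group should double-label whisker pad for Aldh1l1 and S100. Ideally, it should also score Cre reporter activation among SOX10-positive nerve cells, because native Aldh1l1 does not prove that the transgene works there.

Question 2. How much staining might remain, and how should it be measured?

A planning estimate is 1 − f × r × (1 − 2^(−t/h)), where f is the Schwann cell contribution, r is the proportion of those cells with both alleles deleted, t is elapsed time, and h is half-life. Assuming r is 0.5 gives 1 − 0.8 × 0.5 × 0.75, or 70% remaining. Visible staining therefore does not demonstrate sparing. The group should verify which cells make the protein, since axonal and vascular pools persist. It should select nerves with an independent marker to avoid missing dim bundles, subtract background from intensity within the glial area, and compare one mean per mouse against the treated Cre-negative littermates.

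Question 3. Would equal staining establish that astrocytes explain the behavior?

It would not. Failed induction, slow turnover or a largely axonal signal could each give that result. The group should confirm deletion in brain and test nerve DNA for recombination before declaring Schwann cells unaffected. Even then, ganglionic glia and other expressing tissues, including liver, remain candidates. Locating the cause requires another driver or a manipulation confined to the brainstem.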